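Kernel screening, my dear student, is meant to find maize that will stay free of fungal contamination. Breeders usually do it at one temperature. A line that excels there may lose its whole advantage in hotter conditions, probably because its defences falter while the fungus carries on.

People who build artificial membranes can make the opposite misjudgment. They prepare the support with a silicone oil mixture that serves well for plain lipid, find that a polymer blend leaks, and fault the polymer. Possibly the oil is spoiling the seal, since hexadecane alone suits both.

An inherited setting can thus overrate or underrate a candidate, according to how comfortably it sits there. Keep that in mind as we turn to your project.

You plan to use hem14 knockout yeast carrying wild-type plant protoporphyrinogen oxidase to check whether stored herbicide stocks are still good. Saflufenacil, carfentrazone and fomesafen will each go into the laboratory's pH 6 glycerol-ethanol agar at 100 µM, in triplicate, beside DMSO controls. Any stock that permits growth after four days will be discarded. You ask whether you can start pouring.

Your house agar is the inherited setting, and it treats these herbicides unequally. Carfentrazone works there. Saflufenacil is stronger at pH 3, probably because only about 2.5% is in the readily absorbed, uncharged form at pH 6. Fomesafen can fail at either pH even at 500 µM, for unknown reasons. Like the person blaming the polymer, you could discard two sound stocks.

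Nor can you copy the membrane remedy and switch everything to one new condition, because acid weakens carfentrazone. Give each herbicide its own pH and dose, expecting to need hundreds of times its enzyme IC50. Using fresh material, try twofold steps around 500 µM saflufenacil and 100 µM carfentrazone at pH 3 and pH 6, acidifying after autoclaving and cooling, and matching the solvent controls. Then compare old and fresh dilution series at the pH where each works. Growth tells you nothing about a stock, or about resistance, unless fresh compound stops wild type, so plan to check fomesafen against purified enzyme.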